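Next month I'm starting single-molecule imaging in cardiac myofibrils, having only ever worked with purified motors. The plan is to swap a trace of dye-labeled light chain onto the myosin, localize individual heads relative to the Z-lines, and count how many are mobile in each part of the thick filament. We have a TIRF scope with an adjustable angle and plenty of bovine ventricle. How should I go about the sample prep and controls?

I would use gentle exchange and establish rigor and relaxed references first, because a stuck dye looks just like a parked head.

1. Skin ventricle in 1% Triton X-100 in cold relaxing buffer with DTT and protease inhibitors, then homogenize and wash.
2. Label a single-cysteine cardiac regulatory light chain with a bright dye such as Cy3B.
3. Titrate from about 1 to 100 nM in EDTA rigor buffer for 10 to 30 minutes at room temperature, aiming for under one spot per half-sarcomere. Restore magnesium, unlabeled light chain and troponin C.
4. Attach myofibrils to polylysine, block with BSA, and mark α-actinin in a second color. Register channels with beads.
5. Image with an oxygen scavenger and Trolox under inclined illumination, since true TIRF favors heads near the glass. Hold temperature and sarcomere length constant.

Use rigor to measure apparent motion from noise, then compare ATP with and without mavacamten, which should favor parked heads. Check that spots fall in A-bands and bleach in one step, that quenched free dye washes out, and that exchanged myofibrils still contract.

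Report mobile heads as a fraction of labeled heads in each zone, because rigor exchange can favor the filament center outside overlap, probably through easier access. This varies between preparations and may not hold in short cardiac sarcomeres, so record sarcomere length during exchange and check spot density by zone.

Aim for 20 to 30 nm precision, enough to assign zones from the midpoint between Z-lines. Head movements may be smaller, so if rigor and relaxed look alike, use fluorescence polarization to read mobility.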